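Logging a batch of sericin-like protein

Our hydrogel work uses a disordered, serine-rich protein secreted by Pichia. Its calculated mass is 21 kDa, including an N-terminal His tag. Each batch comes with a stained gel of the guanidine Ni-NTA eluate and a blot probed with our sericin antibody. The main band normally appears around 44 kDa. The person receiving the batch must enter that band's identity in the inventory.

1. Enter "44 kDa apparent, antibody-reactive, may be truncated" at first. O-linked sugars can more than cancel the gel shift caused by proteolysis.

2. Locate lysines, arginines, likely glycosylated stretches and grouped histidines in the construct. A cut could release a sugar-bearing piece that binds nickel without the tag, even in guanidine. Native histidines are the suspected cause, which mutation could test.

3. Compare tag and sericin blots, ideally with the tag at each end in turn. Seeing only the C-terminal tag suggests a missing N-terminus. Check the stained gel too, because small pieces blot poorly.

4. Send every major band, including the highest, for Edman sequencing. This matters most because it shows where each chain begins. Residues from there to the construct's end, multiplied by 110 Da, give its approximate maximum polypeptide mass.

5. Check for sugars with periodic acid–Schiff stain and broad-specificity α-mannosidase, running the enzyme alone alongside. Digestion may be partial, so the shifted band cannot establish length.

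6. Repurify with protease inhibitors, since unchanged bands suggest cleavage in culture.

7. Change the entry to "full length" only when both ends are demonstrated.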